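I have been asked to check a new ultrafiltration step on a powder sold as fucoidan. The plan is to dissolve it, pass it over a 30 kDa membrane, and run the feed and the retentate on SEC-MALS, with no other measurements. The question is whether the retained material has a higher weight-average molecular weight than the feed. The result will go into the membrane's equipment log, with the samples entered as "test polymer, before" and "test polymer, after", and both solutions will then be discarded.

Does this need composition work first? It would if I meant to dose the material or report it as fucoidan. One product with that label reads near 10 kDa by SEC-MALS, yet has no detectable fucose, almost no sulfur and mannitol as its only detectable sugar. For those uses, I would screen for the infrared sulfate band and confirm fucose and sulfate. But this log entry claims only a change in size, which is what SEC-MALS measures. I will run both samples under identical conditions and report the two molecular weights.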